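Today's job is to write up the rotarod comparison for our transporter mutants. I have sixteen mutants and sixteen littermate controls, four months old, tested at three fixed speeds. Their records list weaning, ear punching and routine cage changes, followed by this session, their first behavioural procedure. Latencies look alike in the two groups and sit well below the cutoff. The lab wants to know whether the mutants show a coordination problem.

Matching latencies would be ambiguous if these mice had been on a rod before, since even a few sessions on another protocol can let impaired animals catch up through practice. This session was their first behavioural procedure, however, so they brought no earlier training to it. I'll compare genotypes as usual, with speed as a repeated measure and the mouse as the unit, and give the difference with its confidence interval. If that agrees with the plots, I'll report that the test detected no coordination deficit at four months.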